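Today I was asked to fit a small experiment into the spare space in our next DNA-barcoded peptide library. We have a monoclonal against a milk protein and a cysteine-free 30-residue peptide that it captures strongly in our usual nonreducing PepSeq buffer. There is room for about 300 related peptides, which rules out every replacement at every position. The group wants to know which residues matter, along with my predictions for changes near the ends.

My tempting shortcut is to treat the flanks as neutral and leave them out. But a lone cysteine tends to lower enrichment wherever it sits, so I will predict a loss for those variants, with no avidity bonus from dimers. Other flanking changes can move Z substantially either way, with no consistent trend by amino acid. I need to measure both effects or I could mistake them for contacts.

1. I will locate the epitope with overlapping peptides and trim each end, holding length constant by padding the opposite end with alanine, glycine, serine and threonine. Shifting and padding can themselves change Z several-fold, so I will look for where binding disappears.
2. I will order all 19 substitutions across the likely core, then repeat cysteine and a selection of other residues at several flanking positions. Everything will run in triplicate with wild type, plenty of nonbinders and buffer-only controls.
3. I will convert counts to reads per million, bin peptides by control abundance, and subtract each peptide's control mean. Then Z = (value − bin mean) / bin standard deviation, with both statistics taken from the bin's 95% highest-density interval.
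4. I will group flanking variants by introduced residue and compare them with the wild-type range. The median ratio of cysteine-variant Z to wild-type Z gives the penalty, while the spread of the others shows the effect of context.
5. Since the parent is strongly enriched, I will call a core position critical if at least 12 of 19 substitutions give mean Z below 5. A loss with cysteine alone will never count as a contact.
6. I will check those positions against the trimming boundaries and confirm important affinity claims by surface plasmon resonance.

The cysteine expectation rests on thin evidence, and disulfide formation is an untested explanation. My repeated flanking cysteines will show whether it holds here.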